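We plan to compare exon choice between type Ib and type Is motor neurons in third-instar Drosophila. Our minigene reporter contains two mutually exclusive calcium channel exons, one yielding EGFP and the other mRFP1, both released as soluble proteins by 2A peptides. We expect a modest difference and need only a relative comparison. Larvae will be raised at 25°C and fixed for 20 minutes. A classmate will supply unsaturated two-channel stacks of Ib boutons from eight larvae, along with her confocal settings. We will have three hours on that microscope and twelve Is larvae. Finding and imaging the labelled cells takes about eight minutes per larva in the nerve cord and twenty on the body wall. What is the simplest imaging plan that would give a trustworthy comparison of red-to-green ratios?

The nerve cord is tempting, because twelve larvae at eight minutes each take 96 minutes, whereas twelve body walls at twenty take 240, and I have only 180. But that would compare Is cell bodies with Ib boutons, so I need to ask whether the ratio is independent of location.

Both proteins are soluble and released by 2A peptides, so channel trafficking should not sort them. Taking a ratio also cancels cell volume and overall expression. Neither fact makes the two colors age alike, though. They are made mainly in the cell body and take time to reach the terminals, and EGFP and mRFP1 can differ in maturation and turnover. An older pool in boutons could therefore have a different ratio with identical splicing. Depth in the cord could also attenuate green and red unequally. I don't know how large these effects are, but either might mimic or cancel a modest difference, and more larvae would not remove the bias.

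Could I image both cell types in the cord? I have only Is larvae, so I cannot count on that. Calibrating cell bodies against boutons would spend time on a correction that I can avoid altogether.

Matching the existing data costs less. Eight body walls take 8 × 20 = 160 minutes, leaving 180 − 160 = 20 for setup, and give me as many animals as my classmate has. Her stacks are unsaturated and I have her microscope and settings, so they should be usable.

I will image Is boutons in eight larvae, using her settings and the same muscles and segments where possible. I will analyze both sets identically, with one background-subtracted ratio per larva. My one precaution is to check for laser drift between sessions, ideally by briefly reimaging one of her slides. I am fairly confident that this gives a fair comparison, though eight larvae per group may leave a very small difference unresolved.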